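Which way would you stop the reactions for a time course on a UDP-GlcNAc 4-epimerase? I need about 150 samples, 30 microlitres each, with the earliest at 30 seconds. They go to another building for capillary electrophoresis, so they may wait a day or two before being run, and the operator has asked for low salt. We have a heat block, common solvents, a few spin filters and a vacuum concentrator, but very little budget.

I'd quench each 30 µL sample into 90 µL of ice-cold acetonitrile, dispensed beforehand. It's immediate, cheap and adds no salt.

- Mix at once, chill for 20 minutes and spin at top speed for ten minutes.
- Dry a fixed volume of supernatant in the concentrator without heat.
- Send the samples dry or frozen, to be redissolved in 30 µL of water.

Keep the reaction buffer around 10 to 20 mM, since drying won't remove it. First check the quench by adding enzyme to substrate already in solvent, processing it and leaving it redissolved for two days. No UDP-GalNAc should appear.

If activity survives, add two minutes at 95 °C after quenching, with caps secured. Heat alone works for later points, but its lag blurs a 30 second sample.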